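Channel blockers are used to divide calcium entry into a neuron's dendrites among channel types. However, T-type blockers also shrink the voltage spike that opens the other types. The calcium that disappears therefore probably includes some that never passed through T-type channels, making their share look too large.

Streptomycin is used to stop the repair of photosynthetic machinery in leaves. It also slows the removal of a protective pigment, seemingly by an indirect route, even when fluorescence shows no added damage. In both examples, a familiar summary measurement conceals a second effect of the treatment.

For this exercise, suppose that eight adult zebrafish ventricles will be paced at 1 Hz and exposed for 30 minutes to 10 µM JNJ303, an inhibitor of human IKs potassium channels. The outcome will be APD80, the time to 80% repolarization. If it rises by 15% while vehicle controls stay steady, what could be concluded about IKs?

The solution begins by noticing that a single total is being used to identify one of its components. Such a total responds to unintended effects just as readily as to intended ones. APD80 corresponds to total calcium entry, and the heart's other currents to the other calcium channels. Any delay arising from them would make IKs seem more important than it is.

You could report prolongation, but could not assign it to IKs or even call it "consistent with IKs". The necessary extra fact is that JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1. Its effect is probably off-target, by an unknown mechanism.

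A full answer proposes two tests. Calculate APD80 − APD25, since IKs block should extend late repolarization. Then add the drug during continued IKr block, after 30 minutes in 10 µM E4031, when the heart should depend more on IKs. JNJ303 neither detectably extends that phase nor becomes more effective.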